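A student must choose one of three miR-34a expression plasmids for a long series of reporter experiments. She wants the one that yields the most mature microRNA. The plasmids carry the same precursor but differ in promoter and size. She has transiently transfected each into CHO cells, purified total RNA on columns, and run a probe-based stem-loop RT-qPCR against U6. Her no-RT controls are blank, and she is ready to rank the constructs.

**1. Can she choose from these data?**

She cannot safely choose yet. Plasmid copurifies with RNA, and the assay can detect its precursor sequence despite the probe. Her winner might simply leave the most DNA behind. Blank controls miss this because most of that signal requires reverse transcription.

**2. How should she obtain a trustworthy ranking?**

She should digest 5 µg of each RNA in 20 µL with 4 units RNase-free DNase I, 2 µL 10× buffer and 40 units RNase inhibitor at 37°C for an hour. After adding EDTA to 5 mM, heating at 75°C for 10 minutes, chilling and requantifying, she should reverse transcribe 10 ng per 15 µL. The lowest ΔCt, meaning Ct(miR-34a) − Ct(U6), across replicate transfections identifies the best producer.

**3. How can she tell whether DNA distorted the original order?**

Susceptibility varies by assay, so she should run mock-digested partners and calculate 2^(ΔCt treated − ΔCt mock) for each construct. Unequal inflation factors can reorder the candidates. RNA-free plasmid, processed with and without DNase, checks susceptibility and successful digestion.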